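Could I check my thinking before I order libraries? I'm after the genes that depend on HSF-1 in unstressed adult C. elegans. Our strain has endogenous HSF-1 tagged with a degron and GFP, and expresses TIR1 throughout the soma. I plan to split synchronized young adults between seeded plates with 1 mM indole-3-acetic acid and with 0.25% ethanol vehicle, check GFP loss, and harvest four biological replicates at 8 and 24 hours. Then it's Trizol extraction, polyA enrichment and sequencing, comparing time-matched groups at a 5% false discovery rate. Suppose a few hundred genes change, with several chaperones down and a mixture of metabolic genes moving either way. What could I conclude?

Sequencing will register every difference in relative mRNA abundance between the two kinds of plate. Those animals differ both in HSF-1 level and in exposure to 1 mM indole-3-acetic acid. Matching the ethanol and harvest time removes solvent and age effects, and GFP loss confirms depletion, but none of these separates the two causes.

The useful question is what would appear if HSF-1 regulated nothing in unstressed adults. The worms would still be absorbing and clearing a bioactive indole, which can influence their stress physiology and may also affect the bacteria they eat. Detoxification and metabolic genes could then move in either direction. These changes would be reproducible, so they would pass the false discovery threshold and could appear at both times. Auxin's own effect is probably modest, but even a few dozen genes would be an appreciable share of a list of a few hundred, concentrated among those hardest to interpret. It is a much poorer explanation for several chaperones falling together, which is just what HSF-1 loss predicts.

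Dependence also need not mean direct regulation. Eight hours allows secondary responses, and 24 hours allows more. That is acceptable for a survey of dependent genes, although calling them direct targets would require binding evidence.

The proposed result would support the conclusion that somatic HSF-1 sustains basal chaperone expression, especially if known targets fall by 8 hours. It would not establish that the whole list, or any particular metabolic gene, depends on HSF-1. Before ordering libraries, add the same TIR1 strain without the HSF-1 degron, grown in parallel on auxin and vehicle and harvested at both times. Then test the strain-by-treatment interaction, and call genes HSF-1-dependent when their response to auxin differs between the degron and control strains.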